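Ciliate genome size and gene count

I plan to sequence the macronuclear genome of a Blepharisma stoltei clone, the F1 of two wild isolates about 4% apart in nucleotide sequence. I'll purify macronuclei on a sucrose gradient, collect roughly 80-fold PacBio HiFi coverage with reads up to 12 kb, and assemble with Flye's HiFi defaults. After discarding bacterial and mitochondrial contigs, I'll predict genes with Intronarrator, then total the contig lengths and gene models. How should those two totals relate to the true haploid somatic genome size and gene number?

The totals match the haploid values only if each locus is assembled once. This F1's macronucleus develops from a zygotic nucleus carrying both parental genomes, so will Flye merge the alleles? At 4% divergence, they differ at about 400 positions per 10 kb, far above the HiFi error rate. Flye will mostly treat them as separate sequences, and roughly 40-fold coverage of each is ample to assemble both. Contigs may break where the haplotypes become nearly identical, but the larger effect is duplication. Removing contaminants leaves these copies in place, and Intronarrator will predict genes on both.

The signs would be a main depth peak near 40-fold, with collapsed regions near 80-fold, and many contig pairs aligning at about 96% identity. Remove allelic copies with a tool such as purge_dups, taking care to retain real paralogues, and then repeat the annotation.

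As planned, both totals will substantially overestimate the haploid somatic genome size and gene number, probably approaching twofold, and somewhat less where regions have collapsed or the macronucleus has lost one allele.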